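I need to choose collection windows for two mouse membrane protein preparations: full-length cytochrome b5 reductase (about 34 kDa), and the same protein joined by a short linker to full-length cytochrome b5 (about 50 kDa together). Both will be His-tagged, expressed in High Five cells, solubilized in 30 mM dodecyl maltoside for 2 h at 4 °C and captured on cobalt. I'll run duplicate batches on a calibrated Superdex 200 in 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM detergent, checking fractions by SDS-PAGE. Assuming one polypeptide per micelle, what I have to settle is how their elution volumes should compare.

If the collection windows missed the proteins despite good calibration and clean gels, the likeliest cause would be bound detergent, which neither check reveals. A dodecyl maltoside micelle adds roughly 70 kDa, and 1 mM is well above the critical micelle concentration. The particles should therefore be roughly 105 and 120 kDa. With one micelle each, this narrows the separation but is unlikely to reverse it. Anchoring both ends of the fusion in that micelle could make it compact and narrow the gap further.

Another possibility is that only the linker holds the fusion's two proteins together. That would undermine a claim of natural association, but a covalent chain travels as one particle regardless. Linker cleavage extensive enough to move the peak would show on SDS-PAGE.

The fusion should elute slightly earlier than the reductase alone, by roughly 0.2 to 0.5 ml on a 24 ml column, with overlapping peak ranges. Both should appear near soluble standards of roughly 100 to 150 kDa, well ahead of their bare polypeptide masses. A sensible first window for both is roughly 11 to 15 ml, collected in 0.25 ml fractions and pooled according to the 34 and 50 kDa bands.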